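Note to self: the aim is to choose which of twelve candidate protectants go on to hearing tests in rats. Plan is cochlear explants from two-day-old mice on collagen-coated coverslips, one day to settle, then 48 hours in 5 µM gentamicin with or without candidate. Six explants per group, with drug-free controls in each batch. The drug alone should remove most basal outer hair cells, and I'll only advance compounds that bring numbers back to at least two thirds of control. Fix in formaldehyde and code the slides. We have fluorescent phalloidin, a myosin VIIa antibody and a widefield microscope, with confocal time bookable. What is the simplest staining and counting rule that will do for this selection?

The decision is coarse. Gentamicin should remove most basal outer hair cells, and a candidate must bring them back to two thirds of control. I need to distinguish a largely preserved array from a largely destroyed one, in cells that could plausibly support hearing.

Phalloidin binds filamentous actin wherever it is, so it will also light up supporting-cell junctions and the scars that close over lost hair cells. Brightness, or a count of outlines, could therefore make a damaged epithelium look well populated. However, scars lack a stereociliary bundle on a cuticular plate, so counting by shape removes that confusion.

The opposite error is a living cell that has lost its bundle. Myosin VIIa would reveal it, but would also label rounded, dying cells and fragments. For choosing compounds to take into hearing tests, I am content not to credit survival without a bundle. The antibody would answer a somewhat different question and add work.

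Bundles are immature at this age but should be recognisable, and they sit at the surface, where focusing through with a widefield objective ought to suffice. Collagen should contribute little interfering signal. A fluorescent candidate would mostly wash out and would not mimic a bundle. Regeneration is unlikely to rebuild ordered rows within two days of injury.

Position matters more, because apical cells resist gentamicin and a drifting field could imitate protection. Dissection damage could imitate toxicity, but coding and the drug-free controls should keep that from favouring a compound.

I will use phalloidin alone on the widefield microscope, counting outer hair cells with a recognisable bundle and cuticular plate along 200 µm at a fixed fractional distance from the base. Each explant gives one value, and a compound advances if its group mean reaches two thirds of the same batch's drug-free mean. I will choose the position without regard to how the cells look, and accept a batch only if gentamicin alone removes most of them. I am fairly confident this is sufficient for the selection, though it cannot establish that the protected cells function.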